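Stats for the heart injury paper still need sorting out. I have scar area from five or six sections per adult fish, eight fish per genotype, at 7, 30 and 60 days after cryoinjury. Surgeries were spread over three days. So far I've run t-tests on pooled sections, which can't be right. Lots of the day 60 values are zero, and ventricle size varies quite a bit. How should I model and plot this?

Make the fish your unit, since pooling sections inflates n. For each heart, divide summed scar area by summed ventricle area, including the scar. This handles ventricle size, provided sections were sampled comparably.

- Fit a beta-type model that allows zeros. In R, use glmmTMB(fraction ~ genotype * time + surgery_day, family = ordbeta()), with time and surgery day as factors. Three days are too few for a useful random effect. Check that both genotypes were injured on each day, since complete confounding can't be corrected.
- Report the genotype difference at each time with 95% intervals and Holm-adjusted p-values, using emmeans. A claim of slower resolution needs support from the interaction, and day 7 shows whether early injuries were comparable.
- Keep the zeros without adding a constant, and report how many hearts fully resolved at day 60. Fisher's exact test suits this, though power is low with eight fish.
- Plot one dot per fish against time, with genotypes side by side, median bars and symbols for surgery day.

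If the model struggles, as it will if a group is all zeros, permute genotype labels within surgery day at each time point. Also compare ventricle sizes, and show absolute scar area if the genotypes differ. Before finalising, recheck the zeros blind on neighbouring sections, because six sections can miss a small scar.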